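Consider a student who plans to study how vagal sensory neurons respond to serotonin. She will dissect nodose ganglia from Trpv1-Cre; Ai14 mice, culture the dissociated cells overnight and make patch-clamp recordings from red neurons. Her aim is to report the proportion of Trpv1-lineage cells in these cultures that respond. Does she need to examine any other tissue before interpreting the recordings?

The validation a Cre line needs depends on which cells can enter the measurement. In mice, Trpv1-Cre recombines in a subset of proprioceptors that innervate back muscles and contact the median motor column. This matters when an investigator ablates the lineage throughout the animal and claims that proprioceptors survive, because limb muscles and lumbar counts can look normal regardless. Such a claim calls for a reporter map and littermate comparisons of back muscle endings, median column boutons and thoracic counts.

The student's cells, however, come from the nodose ganglion. Back proprioceptors have their cell bodies in dorsal root ganglia, so they are absent from her dishes and cannot contribute to her recordings. Her conclusion also concerns only the cultured neurons, and she already describes them by lineage. Staining back muscle or spinal cord would change neither the numerator nor the denominator of her result.

She should record as planned, apply her usual criteria for cell health and a serotonin response, and report the responding fraction of labeled nodose neurons.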